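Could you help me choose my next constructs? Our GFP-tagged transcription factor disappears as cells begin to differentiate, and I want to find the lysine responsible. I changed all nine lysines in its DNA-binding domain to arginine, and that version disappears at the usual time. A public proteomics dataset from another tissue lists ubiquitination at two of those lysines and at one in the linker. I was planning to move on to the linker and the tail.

Keep the DNA-binding domain in the search. One of your nine substitutions might stabilize the protein while the others cancel its effect, perhaps by weakening the fold and opening another degradation route. How often this happens is unknown, but extra lines of the same construct cannot reveal it.

1. Starting from wild type, change each of the three reported lysines to arginine singly, and also make the triple mutant. This matters most, and evidence from another tissue is good enough for choosing candidates.
2. Compare every mutant's brightness with wild type before differentiation, including your existing construct. A dim start makes disappearance especially uninformative, although normal brightness does not exclude a hidden effect.
3. Score the fraction of stage-matched cells retaining GFP in each independent line, and trust only consistent persistence.
4. If the triple persists, compare the suspected site alone with the other two together. If nothing persists, try other small combinations.
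5. Check localization and photobleaching recovery to exclude tighter chromatin binding.

Calling the residue a ubiquitin acceptor will still require biochemical evidence from your cells.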